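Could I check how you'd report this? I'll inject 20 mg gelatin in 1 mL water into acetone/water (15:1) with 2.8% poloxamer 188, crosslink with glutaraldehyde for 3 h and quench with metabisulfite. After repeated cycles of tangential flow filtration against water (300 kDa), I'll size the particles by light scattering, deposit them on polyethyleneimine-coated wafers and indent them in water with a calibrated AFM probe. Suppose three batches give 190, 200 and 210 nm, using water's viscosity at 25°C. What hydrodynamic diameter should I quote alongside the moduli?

The obvious figure is the mean of your three batches, 200 nm, with a standard deviation of 10 nm.

What could shift it is leftover poloxamer. Light scattering gives a diffusion coefficient, and converting that with water's viscosity would overestimate the diameter if the liquid were actually thicker. At the original 2.8%, that might matter, roughly at the level of tens of percent. But poloxamer 188 is only about 8.4 kDa and exists mostly as single chains in water at this temperature, so it should pass readily through a 300 kDa membrane while your particles stay behind. Even a hundredfold washout, which is modest for repeated cycles, leaves about 0.03%. I'd estimate that changes the viscosity by under 1%, or a nanometre or two in diameter, well inside your batch spread.

Could the remaining chains contribute their own signal? They are only a few nanometres across, so their scattering would be negligible beside that of 200 nm particles. Any that stay adsorbed would add only a thin layer, and that is legitimately part of the hydrodynamic size of the particles you then indent.

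So the straightforward reading holds. Quote a hydrodynamic diameter of 200 ± 10 nm (mean ± SD, three independent batches, in water at 25°C) alongside the moduli, with the polydispersity index and a note of whether the values are Z-averages.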